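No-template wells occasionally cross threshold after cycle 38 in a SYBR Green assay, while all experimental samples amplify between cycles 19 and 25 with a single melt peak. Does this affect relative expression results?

No, not in any meaningful way. Your latest samples cross threshold at least 13 cycles before the no-template wells. At close to 100% efficiency, that is roughly an 8,000-fold difference, or about 0.01% of the signal, far below pipetting error. Analyze the data as usual, without subtracting background, and report the control Cq values.

The melt curves of those wells will tell you whether to change anything next time:

- A lower-temperature or broad peak usually means primer-dimer, which is common this late with SYBR Green and needs no action. If it starts appearing earlier, try reducing each primer to about 200 nM.
- A peak matching your product suggests trace template or amplicon carryover. These results still stand, but use fresh water and primer aliquots, and set up with filter tips away from PCR products.

Keep two or three no-template wells per primer pair on each plate. Investigate if they become consistently positive, drift earlier over successive runs, or come within about five cycles of a sample, which could happen if you later measure a much scarcer transcript.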